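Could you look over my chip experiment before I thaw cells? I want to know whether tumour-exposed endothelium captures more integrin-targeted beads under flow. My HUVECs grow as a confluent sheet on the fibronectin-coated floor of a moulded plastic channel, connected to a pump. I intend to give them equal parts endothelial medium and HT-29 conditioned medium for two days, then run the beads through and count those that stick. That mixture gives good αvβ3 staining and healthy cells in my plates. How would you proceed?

Go ahead with equal parts. That strength causes trouble when endothelial cells and fibroblasts have built their own vessels in fibrin and those vessels must still carry fluid about a week after seeding. They keep sprouting and widening, and perfusion becomes unreliable, so about one-third is the starting dose there. Your cells form a sheet inside a moulded channel. The plastic holds the flow path open, and diluting further could simply cost you target expression.

1. Prepare enough HT-29 medium for the whole experiment, using the cell number and collection time that you used for your plates. Spin out the debris and freeze single-use aliquots.
2. Incubate the same base medium, with the same serum, in a flask without cells. This will separate the effects of tumour secretions from those of the medium itself.
3. Combine each preparation with an equal volume of endothelial medium containing double-strength supplements, so that their final concentrations are normal.
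4. Treat confluent channels for your planned two days. Feed both groups on the same schedule, at least daily if the channels hold little liquid.
5. Inspect the sheet before starting the beads. Exposed coating can trap particles, so exclude bare patches by a rule that you set beforehand.
6. Stain spare channels for αvβ3 to confirm that the response carries over from plates.
7. Pump targeted and untargeted beads through separate channels at the same concentration, shear stress and duration. Rinse them all identically.
8. Count bound beads per unit of cell-covered area, and repeat with independent cultures.

If tumour exposure increases targeted capture, the gap between targeted and untargeted beads should be wider in the HT-29 group than in the cell-free medium group.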